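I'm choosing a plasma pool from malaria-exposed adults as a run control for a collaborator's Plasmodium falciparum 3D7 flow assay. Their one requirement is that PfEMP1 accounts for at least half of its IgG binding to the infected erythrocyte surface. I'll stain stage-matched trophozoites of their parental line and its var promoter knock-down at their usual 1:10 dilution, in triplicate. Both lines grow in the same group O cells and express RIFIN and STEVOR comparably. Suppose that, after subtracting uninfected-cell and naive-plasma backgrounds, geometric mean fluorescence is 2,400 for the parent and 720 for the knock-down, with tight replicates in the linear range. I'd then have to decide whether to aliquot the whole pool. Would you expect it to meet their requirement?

Let's begin with what the two numbers say. Knocking down var expression takes the corrected signal from 2,400 to 720, a loss of 1,680, or 70 percent. For the pool to fail, the binding unrelated to PfEMP1 would have to exceed 1,200, so we need to ask whether anything could hide a gap that large.

The most obvious danger is that the knock-down has lost other surface targets too, which we would wrongly credit to PfEMP1. But RIFIN and STEVOR, the main candidates, are expressed comparably. Younger parasites would also display less antigen, but you have matched the stages. Some unmeasured surface difference remains possible, though nothing here points to one.

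Could antibodies against the red cells themselves mislead us? Both lines grow in the same group O cells, and you have subtracted the uninfected-cell and naive-plasma backgrounds, so that is unlikely. Tight replicates in the linear range also make noise and detector compression poor explanations for a more than threefold difference.

Next, remember that a knock-down may leave some PfEMP1 behind. Follow the direction of that error. Any remaining protein would contribute to the 720, meaning that the true PfEMP1 share is higher than we calculated. Incomplete silencing therefore works in favour of your conclusion.

Finally, the share could change with plasma dilution or with the var genes a culture expresses. You are using the collaborator's own dilution and parental line, so your comparison answers the question they asked. Switching during prolonged culture could shift later readings, but that is a matter of maintaining their assay and gives no reason to reject this pool.

So yes, if you obtain those values, I would expect the pool to meet the requirement, with roughly 70 percent of its surface IgG binding dependent on PfEMP1 under these conditions. I am quite confident, because the margin is wide and the main competing explanations are controlled. Go ahead and aliquot the whole pool, mixing it well first and freezing it in single-use volumes.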